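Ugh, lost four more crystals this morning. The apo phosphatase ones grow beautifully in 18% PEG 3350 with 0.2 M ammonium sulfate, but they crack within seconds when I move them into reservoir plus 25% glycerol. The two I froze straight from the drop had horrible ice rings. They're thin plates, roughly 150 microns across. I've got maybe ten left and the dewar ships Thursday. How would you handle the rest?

The cracking is most likely osmotic shock from jumping straight to 25% glycerol, so I'd use less and add it gradually. Make solutions of 20% PEG 3350, 0.2 M ammonium sulfate and any buffer or salt from the drop, with 5, 10, 15 and 20% glycerol. Mix them from stocks, because adding glycerol to reservoir dilutes the PEG by a quarter in your current recipe, which can also damage crystals.

First freeze loops of the 15 and 20% solutions alone and use the lowest that stays glassy, checking for rings on a home source if you have one. Then try one of your poorer crystals. Leave it in its drop, add an equal volume of the 5% solution at the edge, wait 30 to 60 seconds, draw off half, and repeat up the series. Finish with a few seconds in the final solution and plunge. Work at the growth temperature and cover the drop between steps.

If it still cracks, move one into the glycerol-free version. Survival points to the glycerol, so try the same steps with ethylene glycol or PEG 400, up to about 20%. Cracking there points to handling or a mismatch with the drop, so go back to 18% PEG and keep all exchanges in place.

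My fallback would be a low-viscosity perfluoropolyether oil, since Paratone can bend thin plates. Draw the crystal through gently until almost no mother liquor clings to it, as that is where your ice formed. Whichever method you use, support the plate on a mesh or a loop about its size, and plunge edge first into fresh nitrogen with the cold gas layer blown away.

Spend no more than three crystals on tests, freezing any that survive, and split the rest between your two best methods. Ship the icy pair too if you kept them, since annealing at the beamline sometimes helps. Set up fresh drops with 5 to 10% glycerol today as insurance.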